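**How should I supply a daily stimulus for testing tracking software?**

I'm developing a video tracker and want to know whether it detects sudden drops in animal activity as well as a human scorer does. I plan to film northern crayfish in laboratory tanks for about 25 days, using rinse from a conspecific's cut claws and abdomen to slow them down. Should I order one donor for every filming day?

You may need far fewer. Freezing supposedly inactivates this rinse, but it still slows northern crayfish after a month or so at −20°C, even diluted to one donor per 10 L. Pool rinse from at least three donors, freeze daily vials immediately, and dilute after thawing.

Not every lab finds the same, so hand-score responses to stored rinse, fresh rinse and water first, with both rinses at your intended dilution. If stored rinse rivals fresh and beats water, film with the vials and skip the daily kill.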